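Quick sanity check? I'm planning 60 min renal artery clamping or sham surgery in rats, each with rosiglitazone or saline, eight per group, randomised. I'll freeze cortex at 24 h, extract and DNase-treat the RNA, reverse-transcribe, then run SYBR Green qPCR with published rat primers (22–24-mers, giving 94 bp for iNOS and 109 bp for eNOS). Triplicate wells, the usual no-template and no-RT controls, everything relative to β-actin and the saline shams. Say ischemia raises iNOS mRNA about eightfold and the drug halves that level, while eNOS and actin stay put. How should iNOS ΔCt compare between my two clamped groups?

With ΔCt defined as Ct(iNOS) minus Ct(β-actin), less iNOS transcript gives a larger ΔCt. At close to 100% efficiency, each twofold change moves it by one cycle. An eightfold induction therefore lowers ΔCt by three cycles, while halving that level leaves a fourfold induction, or two cycles.

SYBR Green reports any double-stranded product, so amplification of a related synthase could add a constant background and compress the difference. A background equal to the sham iNOS signal would turn 8 versus 4 into 9 versus 5, still about 0.85 cycle. Shrinking the gap to half a cycle would take a background nearly six times the sham signal. That is unlikely, because the synthase isoforms differ enough in sequence that both 22–24-base primers would rarely prime the wrong one efficiently. Primer-dimer matters most where template is scarce, which means the shams rather than the two induced groups. The planned controls, together with a single melt peak and a 94 bp band, would address this adequately.

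The clamped rosiglitazone group should have an iNOS ΔCt about one cycle higher than the clamped saline group. For illustration, if saline shams had a ΔCt of 12, clamped saline rats would be near 9 and clamped rosiglitazone rats near 10. These correspond to ΔΔCt values of −3 and −2, or eightfold and fourfold expression, with eNOS ΔCt unchanged.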